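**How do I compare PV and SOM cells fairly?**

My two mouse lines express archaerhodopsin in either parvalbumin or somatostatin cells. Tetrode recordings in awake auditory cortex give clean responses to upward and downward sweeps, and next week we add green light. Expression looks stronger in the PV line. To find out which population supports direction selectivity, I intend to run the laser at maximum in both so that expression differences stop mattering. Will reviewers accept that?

**Best answer**

Match the lines by a modest effect on firing. Equal brightness need not give equal suppression, and pushing toward total silencing can destabilize cortex until sounds stop driving it and bursting outlasts the light. Even a calibration exposure might do this. A line could then look irrelevant merely because its control trials were disrupted too.

For each mouse, collect spontaneous and sound-evoked activity while it is still unexposed. Work upward from faint, short pulses in silence, and go no higher once population firing clearly increases. Compute 100 × (on − off)/off, aiming for similar values in both lines within a provisional 25–100%. Use those settings for interleaved sweep trials, subtracting each condition's own baseline before comparing selectivity.

Don't borrow power values from halorhodopsin work. Transgenic archaerhodopsin can need much brighter light for a moderate effect. The lasting disruption is an unquantified halorhodopsin observation, and other groups' results are mixed. Find out whether your cortex held steady by checking light-off rate, bursting, and sound responses on both sides of calibration and again when recording ends.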